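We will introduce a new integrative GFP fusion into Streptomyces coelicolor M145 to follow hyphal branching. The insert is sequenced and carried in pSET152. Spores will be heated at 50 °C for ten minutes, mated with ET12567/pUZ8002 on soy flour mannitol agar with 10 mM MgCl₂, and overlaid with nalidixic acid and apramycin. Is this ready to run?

Review. Restriction of methylated DNA is the familiar hazard, and the nonmethylating donor already deals with it.

The plan does stake everything on one set of standard conditions, which can fail outright when their fit to the recipient is unknown. With a fresh Streptomyces isolate, this agar may yield no exconjugants, and I would request casein starch agar and a second donor in parallel. But M145 is a reference strain for which this very medium, donor and vector are long established. Only the insert is new, and it gives no reason to reopen those choices.

Proceed with the single agar and donor. Overlay after overnight incubation at 30 °C, purify several exconjugants, confirm integration, and image them beside the untagged parent as usual.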